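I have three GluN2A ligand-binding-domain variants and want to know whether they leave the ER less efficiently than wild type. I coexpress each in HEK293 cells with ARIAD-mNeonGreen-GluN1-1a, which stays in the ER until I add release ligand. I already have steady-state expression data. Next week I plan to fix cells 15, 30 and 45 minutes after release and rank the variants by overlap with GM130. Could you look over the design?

Rank them by surface staining at 60 minutes instead. Wild-type GluN1/GluN2A can reach the surface without detectably accumulating in the GM130 compartment, so healthy and retained receptors could give you equally flat curves.

Transfect tagged GluN1-1a and untagged GluN2A at 1:2. After about 24 hours, add 1 µM ligand for 60 minutes. Fix for seven minutes in 4% paraformaldehyde, stain without permeabilizing using anti-mNeonGreen and a spectrally distinct secondary, then refix. Include untreated cells for each variant and ligand-treated GluN1-1a alone. Both should be essentially blank.

Divide each cell's background-subtracted surface signal by its native mNeonGreen fluorescence and normalize to released wild type. Collect at least 50 cells per condition across independent transfections, and analyze log values with variant and ligand as factors. Matching steady-state surface deficits support an early defect, though suspected internalization differences call for an antibody-uptake assay.

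Evidence for the flat curve is thin and labs differ, so check your wild type with both readouts, using GluN1/GluN3A at 0 and 30 minutes as a Golgi-positive control.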